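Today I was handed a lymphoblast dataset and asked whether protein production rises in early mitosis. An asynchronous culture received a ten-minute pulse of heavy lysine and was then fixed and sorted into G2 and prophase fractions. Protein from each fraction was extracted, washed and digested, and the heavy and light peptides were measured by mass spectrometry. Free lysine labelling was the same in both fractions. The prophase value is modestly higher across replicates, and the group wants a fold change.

The signal here is label built into peptides from washed protein. If these were mass slopes from intact living cells, I would worry that solutes entering during mitotic swelling were passing for synthesis, and I would ask for a repeat with swelling inhibited. Free ions cannot add heavy lysine to a peptide, so that control is unnecessary. I will calculate heavy divided by heavy plus light for each fraction, take the prophase-to-G2 ratio within each replicate, and report the mean and its uncertainty as the fold change in protein synthesis.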